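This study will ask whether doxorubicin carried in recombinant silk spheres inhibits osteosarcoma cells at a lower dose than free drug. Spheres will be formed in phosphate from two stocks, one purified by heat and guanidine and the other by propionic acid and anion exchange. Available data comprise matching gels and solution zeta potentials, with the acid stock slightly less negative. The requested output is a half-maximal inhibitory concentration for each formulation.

Loading will first be measured on each stock's finished spheres, because every dose depends on it. We will incubate 1 mg overnight in 1 ml of 25 µg/ml doxorubicin and calculate (initial concentration − supernatant concentration) × volume / sphere mass.

Solution charge will not substitute for this measurement. Acid-purified silk lacking a guanidine step can become the more negative material on assembly, by about twofold, and carry over one and a half times the drug. Unrecognized, that extra cargo would look like greater potency. The effect is only provisionally established, so no fixed correction will be applied.

Sphere zeta potential in 10 mM NaCl, electron microscopy and parallel loading of net-neutral rhodamine B will help distinguish charge from surface area.

If matched particle sizes are needed, both stocks will be precipitated with 20% ammonium sulfate, redissolved in 6 M guanidine thiocyanate and dialyzed against 10 mM Tris at pH 7.5. Charge and loading will then be redetermined, as they may still differ.

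Viability will be fitted against measured drug dose, with empty spheres as controls and release assayed separately.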